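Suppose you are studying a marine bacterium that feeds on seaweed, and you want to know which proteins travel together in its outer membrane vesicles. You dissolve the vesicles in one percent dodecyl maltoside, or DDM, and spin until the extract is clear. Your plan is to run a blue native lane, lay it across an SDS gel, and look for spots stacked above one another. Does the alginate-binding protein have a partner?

That clear tube can mislead you. The membrane lipid is still in there, dissolved, and we suspect it is why these samples can streak. When spots become streaks, you can overlook even a plentiful complex. Would another clearing spin help? Probably not, because dissolved lipid stays up.

So wash first, and keep everything cold. Add about nine volumes of native buffer containing half a percent DDM. Then bring the volume back down on a hundred-kilodalton ultrafilter, using short spins with gentle mixing between them. Why a hundred? Because the detergent micelles are around seventy, and a tighter filter would concentrate them along with your complexes. Measure the protein again, and add your Coomassie last, at a quarter of the detergent concentration.

Now, the evidence here is slim, and lipid removal is an inference. Run an unwashed portion alongside, with the same amount of protein, and see whether washing tightens the spots. Keep the filtrate too, since a small binding protein could slip through. If the unwashed portion looks sharp, you can skip washing next time.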